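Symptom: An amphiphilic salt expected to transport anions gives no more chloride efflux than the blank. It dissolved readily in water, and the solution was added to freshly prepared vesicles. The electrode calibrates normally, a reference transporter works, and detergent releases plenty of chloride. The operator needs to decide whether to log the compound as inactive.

Possible cause: Self-associating salts can fail to transport when delivered in plain water, even though they dissolve.

Remedy: Remake the stock at 5 mM in neat DMSO, and use this routinely. Pipette it directly into stirred vesicles at 10 mol% relative to lipid. Before rejecting the compound, increase the volume as far as leakage in matched DMSO blanks permits.

Verification: Findings vary for unknown reasons, and mostly aqueous stocks sometimes work equally well. Run water, 95:5 water/ethanol and DMSO stocks at equal doses on the same vesicles. Log stock solvent and concentration with each result.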